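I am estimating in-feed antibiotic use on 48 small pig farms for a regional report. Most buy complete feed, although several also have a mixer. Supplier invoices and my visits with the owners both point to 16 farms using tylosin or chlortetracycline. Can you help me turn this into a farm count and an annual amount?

Premix sold by a veterinarian leaves no trace at a feed mill, and owners can overlook it when recalling their feeding practices. Your two sources may thus agree on 16 while omitting the same farms.

Start with every veterinary practice these farms use. Request sales and prescriptions, including handwritten and carried-over ones, and ask owners what they mixed in during disease flare-ups. Search both mill and practice sales before declaring a prescription unfilled, and check deliveries for missing prescriptions. Count all farms with a purchase or stated use.

Multiply feed kilograms by drug concentration in mg/kg and divide by 1000 for grams. If tonnage is missing, use pigs × actual treatment days × a daily intake suited to their weight. Prorate to the year and divide by pig-years. Describe purchased quantities as obtained, since some may remain unused.

Dairy counts can fall short by about half, but that estimate is tentative and cannot correct pig data. If the practices sell no premix, this gap should disappear. Without their records, report 16 as a lower bound.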